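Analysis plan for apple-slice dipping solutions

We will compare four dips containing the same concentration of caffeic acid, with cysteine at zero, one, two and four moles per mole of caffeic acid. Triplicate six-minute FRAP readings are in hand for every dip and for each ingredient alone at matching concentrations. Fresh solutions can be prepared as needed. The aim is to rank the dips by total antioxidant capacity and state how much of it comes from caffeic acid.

Rank the dips by CUPRAC, in which phenol and thiol responses add. Obtain the caffeic acid contribution by repeating CUPRAC after adding five moles of mercury(II) acetate per mole of cysteine, handling it as highly toxic and collecting the hazardous waste.

The FRAP readings will only document bias, calculated as 100 × (mixture − sum)/sum. Although nearly silent alone, twofold thiol can double a phenol's FRAP signal, and this pair can approach fivefold. We will apply no recycling correction, because one or two extra electrons per thiol tends to understate the excess.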